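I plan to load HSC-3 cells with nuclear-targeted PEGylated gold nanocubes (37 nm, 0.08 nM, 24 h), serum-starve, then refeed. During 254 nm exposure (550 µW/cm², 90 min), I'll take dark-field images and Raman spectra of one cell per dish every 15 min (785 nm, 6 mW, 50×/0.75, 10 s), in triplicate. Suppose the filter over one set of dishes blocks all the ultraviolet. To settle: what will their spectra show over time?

With the ultraviolet completely blocked, I am left with nanocube-loaded cells that have been refed and are probed seven times over 90 minutes. Their spectra will come mainly from molecules next to clustered gold, so I need to ask whether anything else changes that neighbourhood.

My first concern is the Raman laser. Six milliwatts in a spot roughly a micrometre across is intense, and gold can turn it into heat. Isolated 37 nm cubes absorb weakly at 785 nm, far from their visible resonance, although the clusters giving the strongest enhancement absorb more and could warm locally. To mimic progressive photodamage, they would have to alter the nearby proteins during just 70 seconds of total illumination. Heat dissipates completely between readings, and these are fairly ordinary conditions for live-cell enhanced Raman measurements, so I would expect at most an occasional damaged hot spot, recognisable by abrupt changes or broad carbon bands.

I also wonder about refeeding, since starved cells resume cycling and their nuclear composition eventually changes. But 90 minutes is short against a cycle of roughly a day, and cells released from starvation generally need hours to reach S phase. Likewise, after 24 hours of loading, I expect little systematic redistribution of the gold, though small cluster movements and focus drift will make intensities fluctuate.

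I therefore expect the filtered dishes to give essentially stable spectra throughout. Band positions and relative intensities, including the disulfide region near 500 cm⁻¹ and phenylalanine near 1000 cm⁻¹, should show some scatter without a progressive loss or the steady growth of damage bands. The dark-field images should show no marked shrinkage or blebbing, making these dishes a suitable no-ultraviolet baseline.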